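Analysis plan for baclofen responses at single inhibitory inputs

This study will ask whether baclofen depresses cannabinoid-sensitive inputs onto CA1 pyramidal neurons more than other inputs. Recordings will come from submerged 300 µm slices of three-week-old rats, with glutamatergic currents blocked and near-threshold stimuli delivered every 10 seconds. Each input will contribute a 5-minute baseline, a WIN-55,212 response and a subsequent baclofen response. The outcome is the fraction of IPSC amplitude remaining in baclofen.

Eligible recordings must use a single 2-minute exposure to 1 µM WIN at 10-12 ml/min and about 32 °C. We will not seek steady state, because classification does not require it and long exposures would carry suppression into the baclofen period. Antagonist reversal is excluded because it leaves receptors occupied.

All means will include failures. An input will count as sensitive when its mean over the dip falls below the range of equally long baseline windows. This value will serve only as a label.

The principal inclusion criterion is a stable return to the baseline range after about 5 minutes of plain washing. Inputs that remain depressed despite further washing will be excluded and counted. Because reversibility is not widely established, pilot recordings will check it, and WIN will move last if they fail.

We will divide the mean during minutes 3-5 of 10 µM baclofen by the post-wash mean and compare classes, accounting for animal. Reversal in 5 µM CGP55845 will check for rundown, and baclofen-first recordings will assess order effects.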